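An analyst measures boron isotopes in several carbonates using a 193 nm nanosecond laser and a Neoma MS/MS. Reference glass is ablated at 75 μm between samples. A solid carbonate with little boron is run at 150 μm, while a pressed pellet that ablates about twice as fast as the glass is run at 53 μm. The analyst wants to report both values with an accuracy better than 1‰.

Question 1. Which result is more likely to be biased, and in which direction?

The solid carbonate probably reads too high, because its beam covers four times the standard's area. Plasma loading and experience with older instruments would predict a low reading, but this configuration behaves oppositely. The pellet's smaller beam should mainly worsen precision.

Question 2. How should the measurements be repeated?

The analyst should find a diameter giving about 40 mV of 11B on 10^11 Ω amplifiers from the lowest-boron sample, then apply it to everything, glass included, within 10 μm. Fluence, repetition rate and mode must also agree. The pellet is no exception, because accuracy here follows matched diameter rather than matched ablated mass.

Question 3. Could a standard correction rescue the original value?

No. The slope depends on material and ablation mode, and the supporting evidence is thin. To establish its local sign and size, fix the glass beam and measure a homogeneous carbonate three times each at narrower, equal and wider diameters. Plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)². Expect a plateau below one and a climb above it.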